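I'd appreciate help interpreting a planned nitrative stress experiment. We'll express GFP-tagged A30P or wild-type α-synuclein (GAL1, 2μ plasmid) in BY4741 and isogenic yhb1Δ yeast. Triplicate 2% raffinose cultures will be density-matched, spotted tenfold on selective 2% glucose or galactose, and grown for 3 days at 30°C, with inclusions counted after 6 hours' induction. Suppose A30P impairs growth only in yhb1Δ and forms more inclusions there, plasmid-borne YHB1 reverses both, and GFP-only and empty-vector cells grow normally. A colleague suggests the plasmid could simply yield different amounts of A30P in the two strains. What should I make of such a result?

The colleague's suggestion matters because α-synuclein toxicity and inclusion formation depend steeply on dose. Comparing GAL1, 2μ constructs assumes that both hosts maintain the plasmid and induce it similarly. These strains should do so: they are isogenic, selection is maintained, raffinose avoids glucose repression, and Yhb1 is a nitric oxide-consuming flavohemoglobin with no established role in plasmid partitioning or galactose regulation.

Copy number varies widely between cells, but cultures average over that variation. A30P also binds membranes poorly and is well tolerated even at high copy number, so a dosage explanation would probably require a substantial, systematic increase caused by losing YHB1. Little suggests that here. Complementation argues against an unrelated mutation, although it would also reverse any YHB1-dependent change in abundance. GFP intensity in the six-hour images, or an immunoblot, would check this directly.

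A second possibility is that the rescue plasmid lowers A30P copy number through competition. This mainly applies if both are 2μ plasmids, is covered by a matched empty second vector, and could not explain the original sensitivity of the deletion strain.

The result is best read as showing that Yhb1 protects against A30P toxicity and inclusion formation, with unequal expression an unlikely explanation. That supports a role for nitric oxide-derived stress, although it does not establish that nitration of A30P itself is responsible.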